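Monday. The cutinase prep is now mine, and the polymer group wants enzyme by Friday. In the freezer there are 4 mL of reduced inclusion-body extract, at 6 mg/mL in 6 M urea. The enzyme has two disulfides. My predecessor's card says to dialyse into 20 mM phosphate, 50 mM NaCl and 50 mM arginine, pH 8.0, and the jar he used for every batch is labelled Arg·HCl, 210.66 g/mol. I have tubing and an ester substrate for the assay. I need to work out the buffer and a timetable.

The key step is to bring the complete, chilled buffer to pH 8.0, just as the card says. I would hesitate if his jar held the free base. In that case his baths might really have been near pH 10–10.5, and by adding acid I could lose something that kept the enzyme from aggregating. But he always used Arg·HCl, and that salt does not drive the pH upward. There is no hidden alkaline condition to reproduce, so I will not spend protein looking for one.

Today I will weigh out 10.53 g of the salt per litre, dissolve it along with the phosphate and NaCl, and leave it in the cold room. Tomorrow morning I will set the pH and final volume, and make the urea solutions fresh to limit carbamylation.

On Tuesday afternoon I will thaw the extract and stir it on ice. It gets three slow additions of buffer: 4 mL with 2 M urea, 8 mL with 1 M, and 16 mL with 1 M. The urea thus passes through 4 and 2.5 M to 1.75 M. A last 16 mL, with 0.2 M Arg·HCl at pH 8.0 and no urea, leaves me with 48 mL at 0.5 mg/mL. That is as concentrated as I want it. It then goes into cold dialysis for about 16 hours.

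On Wednesday I will renew the bath and allow eight more hours. Afterwards I will note the cloudiness at 340 nm, spin out any solids and measure what remains dissolved. One aliquot can go into storage buffer overnight.

On Thursday I will run the ester assay with a buffer blank, plus a non-reducing gel for linked oligomers. Total activity is the figure the polymer group needs, since some soluble protein may be inactive. If the storage aliquot is still clear and active, I will exchange the rest for Friday.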